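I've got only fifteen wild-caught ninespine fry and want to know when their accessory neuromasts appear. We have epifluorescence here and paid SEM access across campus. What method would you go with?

I'd use DASPEI and your epifluorescence microscope, since SEM costs a fish for every observation. Stagger the fish's first stains, because repeated DASPEI may miss neuromasts in sticklebacks and make accessories seem to appear late. This is uncertain and may not hold for your ninespines, so build in a check.

Stain in 0.005% DASPEI in their usual water for 15 to 20 minutes in the dark, rinse twice and anaesthetise in buffered MS-222, starting around 100 mg/L. Photograph at 4x to 10x with a GFP or FITC set, ideally long-pass, and return them to aerated water within about five minutes. Try two fish first and check that they feed the next day.

Start soon, as some may already have accessories. House them individually and stain two new fish weekly, moving to every three or four days once you see spots beside the primary neuromasts. Record standard length each time, since their ages are unknown, and report onset as the length range over which first-stained fish show accessories.

Restain your first few fish at each session too, imaging the same side and confirming each new spot next time. If they keep labelling as well as size-matched first-timers, you can also bracket their individual onsets between the last negative and first positive session.

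DASPEI shows functioning hair cells, so it will miss the earliest buds. If close pairs blur together, try 3 µM FM1-43 for about a minute. Save SEM for two or three fish at the end, if you need to confirm that doubtful spots are separate organs. If even the smallest already have accessories, you'll need smaller fry or a lab-reared clutch.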